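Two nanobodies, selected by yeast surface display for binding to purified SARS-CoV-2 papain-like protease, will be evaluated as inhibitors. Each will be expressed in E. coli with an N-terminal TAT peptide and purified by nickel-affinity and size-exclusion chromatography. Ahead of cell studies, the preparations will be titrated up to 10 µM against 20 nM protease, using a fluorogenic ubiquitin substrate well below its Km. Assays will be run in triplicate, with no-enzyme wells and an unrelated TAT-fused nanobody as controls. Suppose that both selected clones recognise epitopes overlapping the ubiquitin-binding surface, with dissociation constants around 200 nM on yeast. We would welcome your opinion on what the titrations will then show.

I'll start with what lets me turn a binding constant into an inhibition curve. That calculation was built for soluble, well-folded inhibitors binding reversibly at one site, whereas these affinities come from proteins folded in the yeast secretory pathway and tethered to a cell. Do they carry over? Nanobodies usually do well, because they are autonomous domains with no partner chain and generally fold in E. coli. The protease is essentially monomeric, so avidity should not have greatly flattered the yeast values. A severalfold shift is plausible, but affinity would have to fall about fiftyfold to put half-inhibition beyond 10 µM.

The TAT peptide gives me some pause, since it was added after selection and the N-terminus lies near the binding loops. However, it is short and flexible, and nanobodies commonly tolerate extensions there. A modest penalty is conceivable, but crippling both clones is unlikely. Size exclusion should remove aggregates, and the unrelated TAT fusion will reveal any general effect of the positive charge on the assay.

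Then I ask whether the substrate needs the surface being blocked. A short peptide could reach the catalytic site despite an occupied ubiquitin-binding surface, but a ubiquitin substrate depends on docking there. With substrate well below Km, it will barely compete with the nanobody, and 20 nM enzyme is too little to deplete the inhibitor appreciably.

I expect both nanobodies to give dose-dependent, competitive inhibition, with slopes near one and IC50 values in the region of 200 nM, allowing a few-fold difference between yeast and solution. The ideal calculation gives about 210 nM and roughly 98% inhibition at 10 µM. The unrelated nanobody should leave activity essentially unchanged, and the no-enzyme wells should stay at background. That result would justify proceeding to cells.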